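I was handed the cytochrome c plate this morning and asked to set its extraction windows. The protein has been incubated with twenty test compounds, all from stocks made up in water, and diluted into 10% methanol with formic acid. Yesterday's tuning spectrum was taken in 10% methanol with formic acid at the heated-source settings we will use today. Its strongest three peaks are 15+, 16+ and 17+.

Does anything in these wells call for moving the windows? I would worry if the stocks brought in DMSO, since roughly 5–15% can pull charge down even after acid unfolding, by two or three at the top of that range. Labs differ on that, so I would check a solvent-matched control. But these stocks are aqueous, and the samples are in the tuning solvent, so yesterday's spectrum applies. I will keep 15+ to 17+, enter M/z + 1.007 for each, glance at the usual control well and run the plate.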